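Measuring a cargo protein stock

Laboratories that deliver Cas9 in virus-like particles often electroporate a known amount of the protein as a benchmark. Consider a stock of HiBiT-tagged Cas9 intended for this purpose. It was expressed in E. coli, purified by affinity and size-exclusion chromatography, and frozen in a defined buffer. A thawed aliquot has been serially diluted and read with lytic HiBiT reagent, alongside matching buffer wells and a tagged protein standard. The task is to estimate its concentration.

Subtract the buffer reading and take the concentration from the standard curve. A blank is adequate when it contains the things other than the tag that could contribute light, and here matching buffer does so.

More is needed when tagged Cas9 is measured in an MMLV/VSV-G particle preparation. Those particles can give lytic assay signal of their own, so scarce cargo has to be assessed against matched untagged particles. This stock, however, is purified bacterial protein. It contains no such particles, and subtracting their signal would remove something that was never in the sample.

Average the buffer wells and deduct that value from both standards and unknowns. Fit the linear portion of the standard series, interpolate each sample dilution that falls inside it, and multiply by the dilution factor. Keep the diluent and incubation time the same throughout, and include carrier protein to limit losses to plastic. If the corrected dilutions agree, report their mean as the concentration of tagged protein relative to the standard.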